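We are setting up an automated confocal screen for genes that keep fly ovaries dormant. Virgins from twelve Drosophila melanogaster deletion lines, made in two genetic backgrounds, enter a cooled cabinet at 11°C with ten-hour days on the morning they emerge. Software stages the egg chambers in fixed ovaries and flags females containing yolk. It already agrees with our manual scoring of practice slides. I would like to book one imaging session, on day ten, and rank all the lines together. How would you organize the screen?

Spread your collections over time before you rank anything. Whether software or a person does the scoring, roughly half of ordinary females can have yolk at day ten. Incidence tends to bottom out near three weeks, then climb back to about half by weeks six to nine in unbroken cold. Your proposed session would probably precede the arrest whose maintenance you want to measure.

Run both parental backgrounds first, fixing four independent groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9. Have the software flag any female with a chamber at stage 8 or later, and save her highest stage and any signs of degeneration. Find each background's lowest point. The expected timing rests on narrow evidence, and some backgrounds keep substantial yolk even at three weeks.

Then image each deletion beside its own background across time, including that low point and weeks six and nine. Excess yolk at the low point suggests weaker or shifted arrest. Little yolk after the background has rebounded suggests stronger maintenance, provided that rewarmed siblings can make eggs.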